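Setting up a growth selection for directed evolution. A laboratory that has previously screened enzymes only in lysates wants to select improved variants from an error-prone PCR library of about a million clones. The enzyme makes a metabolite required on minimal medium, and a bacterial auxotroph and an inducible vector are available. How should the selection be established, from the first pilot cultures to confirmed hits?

First find conditions where the parent barely grows, so that improvements show.

1. Plate washed auxotrophs carrying parent, inactive mutant or empty vector across inducer concentrations, with and without metabolite. If uninduced parent grows well, weaken the ribosome binding site or add a degradation tag.
2. Plate 10⁸ inactive control cells to measure escape, and check enrichment of parent from a 1:10,000 mixture.
3. Obtain ten million transformants on rich medium and freeze aliquots.
4. Wash twice and select tenfold library coverage at three stringencies. Large plates limit cross-feeding and takeover, while serial liquid culture better enriches small gains.
5. Restreak and sequence 50 to 100 early colonies.
6. Reclone coding regions into fresh vector and host to exclude background mutations.
7. Confirm with your lysate assay, then purified kinetics, since higher expression also wins.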